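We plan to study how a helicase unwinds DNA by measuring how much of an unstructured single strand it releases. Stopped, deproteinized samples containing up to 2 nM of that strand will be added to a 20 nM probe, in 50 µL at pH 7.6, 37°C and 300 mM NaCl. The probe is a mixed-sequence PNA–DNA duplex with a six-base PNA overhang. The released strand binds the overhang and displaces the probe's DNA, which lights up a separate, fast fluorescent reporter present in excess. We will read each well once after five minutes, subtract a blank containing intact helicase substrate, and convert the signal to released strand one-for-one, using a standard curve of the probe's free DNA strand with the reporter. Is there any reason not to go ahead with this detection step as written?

My first thought is that one released strand should free one probe strand, so the conversion looks reasonable. The probe is in at least 20/2 = 10-fold excess, the target is unstructured, and the reporter is fast. Deproteinization removes helicase interference, and the blank should cover background from the probe and intact substrate.

But the standard bypasses the displacement step. It tells me how bright the freed DNA is, without telling me what fraction has been freed after five minutes. Can I assume completion?

At 20 nM and 300 seconds, an effective rate constant of 10⁶ per molar per second gives an exponent of 10⁶ × 20 × 10⁻⁹ × 300 = 6, so conversion is about 1 − exp(−6), or 99.8%. At a tenfold lower rate, it is 1 − exp(−0.6), or 45%. There is little room for a slow probe.

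A six-base DNA toehold can approach the faster rate, but I cannot assume that for PNA. Its stronger binding should help capture and make the exchange favorable. However, its neutral backbone gains little from the high salt, and branch migration on PNA need not run as it does on DNA. Favorable binding therefore does not guarantee completion. Worse, incomplete conversion with excess probe would still be nearly linear in target, so an underestimate could look perfectly convincing.

Could the released strand also reanneal? If its partner remains free, it could, especially while stopped samples wait, and the blank would not reveal that loss.

I would keep the probe but change the calibration, running known amounts of the actual released strand through the full probe reaction with the same five-minute timing. Those standards should go through the same stopping and waiting steps, including the partner strand as it occurs in your samples. I expect this to give a usable curve, and I am confident the one-for-one conversion is unverified as written. Undercounting is a credible risk, though I cannot predict its size.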